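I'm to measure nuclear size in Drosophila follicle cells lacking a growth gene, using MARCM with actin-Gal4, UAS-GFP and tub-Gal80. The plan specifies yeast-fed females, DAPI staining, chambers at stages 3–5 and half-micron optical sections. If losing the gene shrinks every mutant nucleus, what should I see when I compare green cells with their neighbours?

One label will be standing in for genotype. That goes wrong when the sample includes other cells able to display it, because they get averaged in with the intended ones.

With these transgenes, the candidates would be non-mutant follicle cells from stage 6 onward. They can turn green, probably because Gal4 outstrips Gal80, and their normal nuclei would hide part of the shrinkage. For such chambers I'd need an independent marker, and checks for dissection damage that mimics its loss.

My oldest chambers, though, will be stage 5, within the window recommended for MARCM scoring. I expect consistently smaller nuclei in the green cells. I'll count them as mutant and compare them with unlabelled neighbours, as planned.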